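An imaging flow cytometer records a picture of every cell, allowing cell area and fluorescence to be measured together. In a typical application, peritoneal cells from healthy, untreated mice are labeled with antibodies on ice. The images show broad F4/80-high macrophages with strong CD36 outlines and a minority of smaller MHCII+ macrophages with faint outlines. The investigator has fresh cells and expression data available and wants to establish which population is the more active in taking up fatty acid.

An image of a chilled, intact cell shows only the CD36 that antibody could reach. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, and the faint MHCII+CD206+ cells take up more fatty acid than the large residents. Ranking by outline or area therefore gives the wrong order. Use the following procedure.

1. Form a prediction from metabolism. Fix and permeabilize some cells, then stain for two hours at 4 °C with Fc block. Expect more catabolic CPT1A and SDHA in the MHCII+CD206+ gate, and more anabolic ACC1 and G6PD in residents.
2. Consult Cd36 and Pparg transcripts, both of which are higher in the MHCII+ population. Agreement between transcripts and enzymes should outweigh the surface image.
3. Make the decisive measurement. Incubate one million cells at 37 °C for 20 minutes in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice with cold buffer containing BSA, stain for viability and surface markers, and image immediately. Compare whole-cell BODIPY intensity between subsets from the same mouse.
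4. Stain CD36 on a chilled aliquot and on one warmed for 20 minutes. Calculate (warm intensity − background) / (cold intensity − background). A value above one suggests that the cold stain understates availability. Calculate it separately for each subset, or the numerous residents may conceal the change.
5. Examine the mitochondrial channels. The high-uptake cells should have greater potential, read by TMRM, with similar mass, read by MitoTracker.

Retest this pattern in inflamed animals or other tissues. Receptor internalization is an unproven explanation, and only blockade or deletion can assign the uptake to CD36. Uptake does not establish oxidation. Enzyme abundance is also only a guide, since maturing small intestinal macrophages accumulate many metabolic proteins while their mitochondrial mass and potential fall.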